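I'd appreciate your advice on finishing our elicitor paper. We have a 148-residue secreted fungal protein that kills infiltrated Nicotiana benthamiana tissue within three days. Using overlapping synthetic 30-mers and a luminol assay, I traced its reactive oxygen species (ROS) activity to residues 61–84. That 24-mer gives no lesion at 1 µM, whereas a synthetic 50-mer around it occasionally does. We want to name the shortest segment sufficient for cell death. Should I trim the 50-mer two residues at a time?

I would return to residues 61–84 and test them on a carrier. A ROS-active segment can be nonlethal as a synthetic peptide and still kill as a purified fusion at the same concentration. Trimming your 50-mer could leave you with a minimum much longer than the plant requires.

First, keep peptides for the ROS boundaries. Recheck at 10 µM any 30-mers that were negative at 1 µM, shorten the 24-mer, and compare half-maximal concentrations (EC50).

Second, and most important, make fusions for the death boundaries. Express residues 61–84, residues 57–88 and serial truncations in E. coli, each preceded by a His tag and maltose-binding protein (MBP). Nickel-purify them and keep MBP attached.

Third, measure death across a full-length dilution series from roughly 1 nM to 1.5 µM. Pick one molar dose well above the EC50 for all constructs. An EC50 near 20 nM would justify 1 µM.

Fourth, give each leaf a full-length fusion spot and an MBP spot from an identical purification. Compare fused 61–84 with your free 24-mer, and follow symptoms on days two through five in three independent runs. The format effect is known from just one family, so this pairing shows whether it applies to yours.

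Fifth, declare a truncation inactive at that dose only if its fusion repeatedly resembles MBP while a longer construct kills. Get an intact mass, as a clipped fusion looks almost unchanged on a gel.

Sixth, replace core residues individually with alanine, assaying fusions for death and peptides for ROS. Common essential positions argue for one epitope. Put the inactivating changes into the 148-residue protein and confirm that both responses disappear.

In the paper, give the two minima separately, each with its format and dose. They may differ, and activity on MBP does not demonstrate activity without it.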